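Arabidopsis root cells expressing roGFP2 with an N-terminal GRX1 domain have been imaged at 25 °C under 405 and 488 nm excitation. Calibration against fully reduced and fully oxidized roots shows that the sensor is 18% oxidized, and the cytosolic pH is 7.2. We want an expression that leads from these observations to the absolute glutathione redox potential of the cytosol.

At equilibrium, sensor and glutathione share one potential. For oxidized fraction OxD, the two-electron Nernst equation gives

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7).

E°′ reflects the free energy difference between the sensor's disulfide and dithiol forms. Catalysis leaves that difference unchanged, but attaching a domain can alter it. Therefore, use the fusion's midpoint, about −290 mV, giving −321 mV here. Because E°′ is additive, borrowing free roGFP2's −280 mV makes the answer about 10 mV too oxidizing. Evidence for the shift is limited, so verify it by titrating both proteins together.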